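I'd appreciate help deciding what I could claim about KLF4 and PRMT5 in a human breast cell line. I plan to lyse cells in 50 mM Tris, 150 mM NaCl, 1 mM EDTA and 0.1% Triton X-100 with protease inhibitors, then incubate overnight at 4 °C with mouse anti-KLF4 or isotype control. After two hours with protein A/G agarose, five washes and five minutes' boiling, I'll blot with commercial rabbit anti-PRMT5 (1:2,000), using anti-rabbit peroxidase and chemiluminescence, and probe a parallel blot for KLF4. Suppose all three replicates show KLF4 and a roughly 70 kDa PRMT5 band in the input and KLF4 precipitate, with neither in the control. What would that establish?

Let's first ask whether that band could be something other than PRMT5. Boiling releases the precipitating antibody, but its reduced heavy chain runs near 50 kDa, and we are detecting with an anti-rabbit secondary after precipitating with mouse IgG. Antibody fragments or shed protein A/G should also appear in the isotype lane. A cross-reacting cellular protein would have to run at PRMT5's size, react with its antibody and come down specifically with anti-KLF4. With a matching input band, PRMT5 is much the likelier explanation.

Next we ask what holds the two together. The clean control after five washes argues against general sticking to beads or IgG. However, this mild buffer preserves larger assemblies, so another protein or nucleic acid could bridge them, and an overnight incubation allows some exchange after lysis. Those possibilities would matter for a claim of direct contact inside living cells, but they leave an association in the extract intact. Both proteins are at native abundance, so we have no overexpression driving it.

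We could therefore state that endogenous PRMT5 specifically and reproducibly co-immunoprecipitates with endogenous KLF4 from this breast cell line, which is good evidence that they share a complex under these conditions. It would not establish direct binding, where in the cell they meet, or that PRMT5 methylates KLF4. A reciprocal precipitation would add support, and purified proteins would test directness, but the association claim stands on the experiment as planned.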